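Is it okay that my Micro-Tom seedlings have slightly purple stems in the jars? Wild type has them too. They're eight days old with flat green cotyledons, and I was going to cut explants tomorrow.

Yes, that's normal, so go ahead tomorrow. Tomato seedlings, including Micro-Tom, commonly make anthocyanin in the hypocotyl under light. Your wild type does the same, and flat green cotyledons are just what you want.

Stage matters more than stem color. Cotyledons generally respond best when they have expanded but the first true leaves are absent or barely showing, which is usually around seven to ten days.

A few things help when you cut:

- Use a fresh blade on wet sterile paper or in a little liquid MS, and hold each cotyledon by the petiole, since bruised tissue browns.
- Trim off the tip and base, then halve the larger cotyledons crosswise to give pieces about 5 mm long.
- Open one jar at a time and plate promptly, because seedlings from humid jars wilt quickly in the hood.
- If you're transforming, put a few uninoculated pieces on medium with and without selection, to check both the selection and regeneration.

A little purple on the undersides of the cotyledons is fine too. I'd only skip individual seedlings that are stunted, yellow or glassy.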